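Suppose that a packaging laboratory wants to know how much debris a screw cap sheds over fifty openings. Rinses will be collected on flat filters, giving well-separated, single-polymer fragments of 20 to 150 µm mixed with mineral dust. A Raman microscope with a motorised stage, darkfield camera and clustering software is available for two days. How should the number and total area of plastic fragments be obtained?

The job contains two questions: what each object is, and how far it extends. It is tempting to answer both with one rapid scan. However, a measurement that must recognise a material before counting it treats weak evidence as empty space. Because signal commonly dwindles at margins, objects shrink, and some vanish.

In a quick, clustered Raman map, the weak evidence comes from fragment edges. Area suffers most, while number tends to fall less predictably, since patchy assignment can also split a fragment. The cap would seem to shed less than it does.

The sounder method takes geometry from a photograph and only identity from spectra. Image the clamped filter in darkfield, giving the smallest target more than 50 pixels. Blur lightly and threshold against the local mean, starting with windows of 49 pixels for large particles and 9 for small ones. Tune against several hand-marked images, scoring misses and false detections separately. Collect about 20 s of signal near each centre, match it to a library, and sum the number and optical areas of confirmed plastics.

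Not every laboratory finds the same mapping loss, so before adopting maps as a shortcut, measure one field both ways and compare the areas.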